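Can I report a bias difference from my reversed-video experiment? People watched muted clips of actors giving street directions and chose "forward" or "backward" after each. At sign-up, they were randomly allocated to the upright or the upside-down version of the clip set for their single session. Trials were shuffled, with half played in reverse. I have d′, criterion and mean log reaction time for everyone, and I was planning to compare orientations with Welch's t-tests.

Dismissing your bias comparison because the trials were shuffled would be a mistake. That worry applies when the same viewer meets upright and inverted faces in an unpredictable sequence. Upright may then become associated with "forward", and changes of orientation may disproportionately slow inverted responses. Those explanations are tentative, but they are good reasons to use counterbalanced orientation blocks in such an experiment.

Each of your participants saw just one orientation. Nobody had to switch, and nobody could sort the trials by which way up the face was. Your shuffle varied the clips and their playback direction, as it should.

Go ahead with Welch's tests, using one value per participant for each measure, and report the group differences with confidence intervals. Compare each group's criterion with zero too, because a difference alone does not tell readers which group is biased. With "forward" treated as the signal response, a negative criterion means a preference for that answer.

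Given random allocation and matching clips, you can report a reliable criterion difference as an effect of orientation in your task. You need no extra control for trial order.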